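A hasty observer might call plant cells unresponsive when hormone barely brightens their luciferase reporter after an overnight rest. Their own genes still respond, however. The reporter is expressed without hormone, and accumulated luciferase probably hides the increase.

Similarly, a plasmid for importing benzoate and joining it to coenzyme A can be unclonable in bacteria even without inducer. Stray expression and traces of substrate probably drain this scarce cofactor. In both cases, a trickle of uninduced activity appears to add up.

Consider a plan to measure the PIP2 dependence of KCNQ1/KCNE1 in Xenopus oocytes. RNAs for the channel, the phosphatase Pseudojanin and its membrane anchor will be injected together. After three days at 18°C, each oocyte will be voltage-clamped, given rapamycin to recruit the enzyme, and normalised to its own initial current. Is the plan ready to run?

The enzyme is present for days before its cue, long enough for slow action to shift the starting point. Injection begins the equivalent of the overnight rest, and PIP2, like coenzyme A, is a small pool that could be drained. With little current left to lose, a sensitive channel could appear indifferent.

In mammalian lines, unrecruited Pseudojanin with its anchor can suppress nearly all this current, although laboratories' results vary. In oocytes that remains a suspicion, so add a check first. Inject the same batch with channel, anchor and dead phosphatase, and compare current per unit capacitance without rapamycin, retaining oocytes with weak currents. If baselines match, use the ratios. Otherwise, report the deficit, try less phosphatase RNA and compare again.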